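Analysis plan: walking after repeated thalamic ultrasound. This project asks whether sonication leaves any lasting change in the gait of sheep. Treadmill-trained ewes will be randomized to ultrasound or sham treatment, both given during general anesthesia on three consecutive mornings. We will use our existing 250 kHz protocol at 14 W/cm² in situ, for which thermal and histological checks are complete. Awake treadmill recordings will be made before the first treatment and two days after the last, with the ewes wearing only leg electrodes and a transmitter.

Intensity needs to be reconsidered when a protocol developed under anesthesia is delivered to a conscious sheep. The animal may then shake its head or start at an exposure that does no tissue damage, and brief individual tests often bring the setting down to about a third. In this design, every exposure takes place under anesthesia. The ewes are awake only for recordings made without ultrasound, so there is no beam to disturb them as they walk.

We will therefore give all treated ewes the planned 14 W/cm². Lowering it would only change the exposure whose aftereffects we want to assess.

An observer blinded to treatment will select periods of steady walking from video, with belt speed held constant across visits. For each leg, we will calculate mean rectified muscle amplitude and express the follow-up value as percentage change from baseline. The primary comparison will be the change in the contralateral leg between treated and sham groups, reported with a 95% confidence interval. The ewe will be the unit of analysis, and step count will be a secondary outcome.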